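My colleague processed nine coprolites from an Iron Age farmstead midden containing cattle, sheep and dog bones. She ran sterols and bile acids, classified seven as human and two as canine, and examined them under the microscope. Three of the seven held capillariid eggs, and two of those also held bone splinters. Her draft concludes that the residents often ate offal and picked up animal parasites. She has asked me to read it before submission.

She should check host DNA in all seven before making either claim. Dogs lived at this farm, and even a clean human lipid profile can occur in a specimen dominated by dog DNA. How often is unknown. The pieces with eggs and bone come first because both suit a scavenger, but the unremarkable ones need testing too.

She should extract about 0.25 g of each interior, obtain roughly 2–4 million shotgun reads, and classify deduplicated reads against a broad database covering dog, human and livestock. The paper should give dog counts (D), human counts (H) and D/(D+H). With no validated threshold, she must judge these against blanks, midden sediment and securely attributed coprolites. She should also confirm short fragments and terminal C-to-T damage, and consider dog meat or contamination as sources.

Where dog DNA dominates, she should disclose the disagreement and remove the piece from the human total as possibly canine. Failed extractions leave the producer unconfirmed. Even in confirmed human faeces, capillariid eggs may have passed through with food without causing infection.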